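Under the microscope, a torn zebrafish muscle fibre curls back and leaves a gap. Larvae given a muscle-wasting steroid may show almost no such gaps until a spell of warmth sets them swimming. At rest, they probably never pull hard enough to expose the damage.

Cultured mouse gut offers a quieter example. A compound can amplify a repair signal in freshly split cultures and seem worthless three days later, probably because it prolongs a response to disturbance that has by then faded. In each case, calm conditions make something real look absent.

Consider a proposal from drug discovery.

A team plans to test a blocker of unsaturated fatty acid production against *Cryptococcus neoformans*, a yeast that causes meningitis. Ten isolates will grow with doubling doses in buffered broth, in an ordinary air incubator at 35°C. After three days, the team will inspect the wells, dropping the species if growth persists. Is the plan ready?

Once again, the verdict depends on organisms shielded from their usual challenges, and a weakness that needs a challenge will be missed. The yeast in air resemble the resting larvae and undisturbed cultures. What they lack is the body's carbon dioxide, at about 5% against air's 0.04%.

A compound of this kind can look inactive against *C. neoformans* in air yet inhibit it in that richer atmosphere, perhaps through changes in its membranes. The team could abandon a worthwhile lead.

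The plan needs a second set of plates in 5% CO2. Unlike the larvae's brief warming, this exposure should last the full 72 hours, at the same 35°C. Each set needs healthy untreated controls, and both inhibitory concentrations should be reported before anyone drops the species.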